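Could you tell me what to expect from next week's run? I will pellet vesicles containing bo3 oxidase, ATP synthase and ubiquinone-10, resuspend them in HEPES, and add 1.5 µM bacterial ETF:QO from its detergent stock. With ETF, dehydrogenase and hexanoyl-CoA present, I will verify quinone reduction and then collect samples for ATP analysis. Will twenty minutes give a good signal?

Probably not is a conclusion your preliminary check could never reach, because it looks only at the start of the pathway. Early indicators stay reassuring when something later breaks. Antiviral particles, for instance, can be plentiful yet weak, probably because many lack the RNA that does the work. Your quinone may likewise be reduced in vesicles unable to make ATP, leaving you with blank samples.

Expect that here. ETF:QO added after reconstitution impairs ATP synthesis at 0.5 µM and above, probably by draining the proton gradient, although NDH-2 works at 1 µM. Put about 120 µg ETF:QO per 4 mg lipid into the cholate mixture with the synthase and oxidase, then desalt. Use 5 mM substrate, allow thirty minutes, and look for a modest signal that gramicidin eliminates.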